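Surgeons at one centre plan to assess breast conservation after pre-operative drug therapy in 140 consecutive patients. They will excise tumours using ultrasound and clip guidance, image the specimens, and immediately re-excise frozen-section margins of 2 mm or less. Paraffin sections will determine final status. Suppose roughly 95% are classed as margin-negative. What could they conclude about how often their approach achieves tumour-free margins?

After pre-operative drug therapy, some breast cancers regress into scattered islands instead of shrinking as a single mass. Since histology samples only part of the cut surface, a few cells at an edge could go unseen.

For this to alter the conclusion, such misses would have to be common. A 95% rate means about 133 of 140 patients, and seven would have to be wrongly classified to bring it down even to 90%. The procedure works against that. Clips and ultrasound locate the tumour bed, specimen imaging checks that the target has been removed, and tissue is re-excised whenever frozen sections show tumour within 2 mm, even if it does not reach the edge. Final status then comes from paraffin sections, which preserve small deposits better. Paraffin histology is also the standard by which margins are defined in practice, so its residual sampling limit applies to other centres' figures too. An occasional missed focus is possible, but there is no reason to expect enough to change the picture.

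The surgeons could conclude that their approach achieves histologically tumour-free margins in about 95% of patients like theirs, with a 95% confidence interval of roughly 90–98%. Because the patients are consecutive, this is a fair estimate of routine performance at their centre, including the benefit of immediate re-excision, and means that only about one patient in twenty is left with a positive margin.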